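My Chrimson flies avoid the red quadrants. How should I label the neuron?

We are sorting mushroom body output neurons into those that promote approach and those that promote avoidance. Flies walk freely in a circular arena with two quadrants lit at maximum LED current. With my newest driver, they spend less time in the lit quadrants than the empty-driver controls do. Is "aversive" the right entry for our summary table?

**Best answer:** Measure preference at 1, 5, 20 and 100 percent intensity before choosing a label. Activation effects can change sign with dose, so a neuron that drives avoidance in bright light might drive approach in dim light.

Run empty-driver flies at each intensity, because their own preference can flip too. Plot experimental minus control preference, with confidence intervals, against measured irradiance. Check walking, test the genotype-by-dose interaction, and repeat any reversal in new flies. Evidence for such reversals is limited, and yours may stay aversive throughout. For now, enter "avoidance at maximum intensity."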